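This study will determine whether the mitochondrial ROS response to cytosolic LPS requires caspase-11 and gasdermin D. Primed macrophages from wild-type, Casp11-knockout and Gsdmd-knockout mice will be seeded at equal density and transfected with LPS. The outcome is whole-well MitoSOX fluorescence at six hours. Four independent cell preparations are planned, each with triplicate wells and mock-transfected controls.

Every condition will be run with and without 5 mM glycine, added one hour before transfection and maintained in all subsequent solutions. Unprotected wild-type wells lose cells to pyroptosis, so a direct comparison could miss higher ROS per cell. Glycine blocks this rupture while preserving gasdermin D pore activity.

Matched lysis is the prerequisite for interpretation. Lactate dehydrogenase release, sampled before staining, will be calculated as 100 × (sample − mock)/(full lysis − mock). Because protection is not established for this trigger, a pilot must show wild-type release falling to approximately knockout levels. Failing that, we will shorten the incubation or reduce LPS.

Blank-corrected fluorescence will be divided by the mock value for the same genotype and glycine condition, then averaged within each preparation. The primary test is the genotype-by-glycine interaction in a two-way ANOVA. A wild-type excess emerging with glycine will support a masked contribution. Similar signals despite matched lysis will argue against a large contribution at that endpoint.

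Supporting checks will cover cell counts, baseline fluorescence, nuclear staining and suppression by MitoTEMPO.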